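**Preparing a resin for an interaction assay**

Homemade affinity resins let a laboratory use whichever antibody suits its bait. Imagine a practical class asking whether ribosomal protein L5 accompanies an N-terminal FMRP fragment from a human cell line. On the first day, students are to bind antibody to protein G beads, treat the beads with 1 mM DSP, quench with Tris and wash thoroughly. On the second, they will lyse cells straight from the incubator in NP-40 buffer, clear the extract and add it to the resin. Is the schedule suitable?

The usual way to use DSP in an immunoprecipitation is to apply 0.5–1 mM to living cells, and its flaw is the assumption that the bait will remain in the cleared extract. In a cultured human cell line, such treatment deposits most of an N-terminal FMRP fragment in the pellet. Experiments that crosslink this fragment inside cells therefore begin at about 10 µM.

The class uses the same reagent and concentration for a different job. Here DSP fastens antibody to protein G, and any left over is quenched and washed away a day before the cells are harvested. Neither the cells nor the fragment ever encounters active crosslinker. DSP consequently has no opportunity to bind the bait into a sedimenting network or to make the cells resist detergent, and the reason for lowering the dose does not apply.

The schedule is suitable as written. Students should prepare the resin with 1 mM DSP, incubate it with cleared extract, wash, elute, and probe for the fragment and L5.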